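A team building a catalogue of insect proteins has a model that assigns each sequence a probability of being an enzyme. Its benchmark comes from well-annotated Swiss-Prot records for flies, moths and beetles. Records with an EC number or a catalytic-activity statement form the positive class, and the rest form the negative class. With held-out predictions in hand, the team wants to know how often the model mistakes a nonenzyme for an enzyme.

Sort the negatives by their other evidence of function before treating the flagged fraction as an error rate. The reason follows from how a record gets its label.

Knowledge about a protein is entered in many fields, but the benchmark consults only two. An enzyme described solely by its name, family or Gene Ontology terms therefore becomes a negative. A high annotation score cannot prevent this, because it reflects the amount of annotation.

Suppose a fraction c of N negatives are enzymes. If the model flags a fraction s of these, they contribute Ncs calls. The true nonenzymes, flagged at rate f, contribute N(1 − c)f. Adding and dividing by N gives

apparent rate = (1 − c)f + cs.

The excess over f is c(s − f). With hypothetical values of c = 0.10, s = 0.50 and f = 0.02, the apparent rate is 6.8%, over three times the truth. Test recall cannot stand in for s, since training on similar mislabels may suppress detection. One observed rate cannot determine three unknowns, so separate the mixture using other evidence.

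1. Collect current names, families, EC numbers, reactions, catalytic Gene Ontology terms, qualifiers and cautions for every negative. Trace obsolete records through exact sequence matches in archives.
2. Hide the predictions and apply ordered rules, screening first for inhibitors, pseudoenzymes and noncatalytic subunits.
3. Assign "enzyme" for explicit catalytic annotation, "likely enzyme" for name, family or tentative evidence, "nonenzyme" for a recognized noncatalytic role without catalytic evidence, and "uncertain" for insufficient or conflicting evidence. Read samples and refine the rules.
4. Tabulate each held-out grade's size, mean probability and fraction flagged. Enrichment in the enzyme grades suggests that cs contributes.
5. Report the overall rate alongside the nonenzyme rate, with and without uncertain proteins, because clear nonenzymes may be easier cases.

The separation is approximate, since annotations inferred from homology can share the model's mistakes.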